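Consensus land cover maps are supposed to tell ecologists what grows where. Their scores also record how well several source maps agree, however. Disagreement spreads a location's score thinly across classes, so a species living in poorly classified country can appear to shun nearly every habitat.

Psychologists similarly score how well people learn to ignore a distracting location. Distractible people have more room to improve, so a correlation credited to learning may belong to distractibility. Each number has an ingredient that its name conceals.

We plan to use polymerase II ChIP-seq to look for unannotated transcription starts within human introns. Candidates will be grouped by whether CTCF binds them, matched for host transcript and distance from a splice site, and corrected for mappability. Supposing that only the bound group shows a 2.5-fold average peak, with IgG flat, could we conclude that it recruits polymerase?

The rule used to form these groups also separates them by structure, and any effect of structure on the score will be credited to the hypothesis. Here DNA recovery is the concealed ingredient, as map agreement and distractibility were above. CTCF sites supply more DNA, probably through greater accessibility, so we risk annotating promoters that don't exist.

Recruitment would remain unproven, because input chromatin can produce a two- to threefold peak despite all these safeguards. Profile matched input in both groups and test whether ChIP reads per input read differ, confirming that known start sites stay enriched. If the ratios agree, report no detectable enrichment beyond input. Even a higher ratio is insufficient, particularly at active promoters, which can appear enriched without the target protein. Check for an input dip, then verify the candidates independently, for instance by sequencing nascent RNA.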